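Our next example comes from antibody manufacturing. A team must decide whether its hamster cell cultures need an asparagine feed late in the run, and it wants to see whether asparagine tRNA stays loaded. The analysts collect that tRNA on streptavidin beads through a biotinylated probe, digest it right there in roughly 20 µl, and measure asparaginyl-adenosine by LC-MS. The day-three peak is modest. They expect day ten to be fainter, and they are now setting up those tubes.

Give those tubes just enough beads for the probe: milligrams equal about 1.25 times picomoles of probe, divided by rated oligonucleotide capacity in picomoles per milligram. Doubling that as insurance captures little more and can erase most of the signal from such a tiny digest. The team would see starvation that might not exist. For taller peaks, load more RNA, and rerun both days with matching RNA and bead amounts. Evidence for this penalty is limited, so first try half and double the calculated mass alongside it on one preparation.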